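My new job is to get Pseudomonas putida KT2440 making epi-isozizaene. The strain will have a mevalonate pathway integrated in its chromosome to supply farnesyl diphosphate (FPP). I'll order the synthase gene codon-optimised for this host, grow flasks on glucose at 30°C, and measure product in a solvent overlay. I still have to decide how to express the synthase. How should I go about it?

An unfamiliar host makes everyone think of codon usage, but the gene order covers that. I'm more struck by installing many enzymes to deliver a substrate and only one to use it. In a chain like that, the last member can determine the throughput, and anything it fails to clear may act as a brake on the others.

The brake here would be FPP on mevalonate kinase. If I take whichever promoter is handy and get little product, I could write off P. putida when I had merely made too little synthase.

I know this risk from mevalonate-fed E. coli, where even an optimised synthase under high-copy trc can be limiting. There, T7 in a DE3 host with a moderate upstream pathway roughly triples this product, probably in part by releasing that brake. For Pseudomonas it's only a suspicion, and I can't borrow the number.

So I'll settle the promoter before finalising the host. KT2440 has no T7 RNA polymerase, so I need a derivative that carries it, and a plasmid that replicates in Pseudomonas. I'll put the synthase alone under T7, keep the pathway moderately expressed, and build a trc control in the identical background. I'll measure titre at 24, 48 and 72 hours, plus soluble synthase and FPP. If I'm right, T7 should raise enzyme and titre while lowering FPP. If FPP is low and titre doesn't rise, I'll look at precursor supply or expression burden.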